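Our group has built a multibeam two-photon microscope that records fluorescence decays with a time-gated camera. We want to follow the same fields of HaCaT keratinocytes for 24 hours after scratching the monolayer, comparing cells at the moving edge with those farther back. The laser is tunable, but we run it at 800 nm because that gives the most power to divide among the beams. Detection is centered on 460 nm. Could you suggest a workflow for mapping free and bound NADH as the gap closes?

The wavelength you chose for power also favors keratin over NADH, and HaCaT cells have plenty of it. Keratin emits in your detection band with a lifetime of roughly 1.5 ns, which a gated camera will confuse with bound NADH just as a photon counter would. Cells remodel their keratin as they migrate, so your map could show a cytoskeletal gradient that looks metabolic.

1. Bring excitation down to 720–750 nm, even if that means using fewer beams. This is the decisive change, as contamination builds quickly from around 780 nm. Keep your present emission filter.

2. Characterize the system between 725 and 810 nm with NADH alone, keratin alone and the two combined. Then examine edge cells, interior cells and fibroblasts. Suspect keratin if the HaCaT lifetimes approach 1.5 ns while the fibroblasts stay shorter. Run the whole time course at one wavelength beneath that increase.

3. Record enough gates to fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the measured response, including the gate shape. Close agreement does not prove there are only two emitters. Neither a third term nor a mitochondrial mask will dependably exclude keratin, which occupies the same pixels.

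4. Map τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), and compare its distributions by time and distance from the scratch. It reproduces better than the individual components but retains some keratin signal. Present a₁/a₂ only as an apparent free-to-bound ratio.

5. Immunoblot keratin in scratched and intact cultures over time. Whole-dish lysates can hide changes at the edge, so immunostain as well. Where possible, include keratin 5 or 14 silencing with a non-targeting control to probe what remains at short excitation.

Knockdown can affect cell physiology too, so use it as a warning sign and never as a calibration. Support for these settings comes chiefly from solutions and simple monolayers, which makes step 2 important on a custom instrument.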